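An experiment underestimates a factor whenever the control obtains that factor by another route. An enzyme produced in E. coli, for example, may be phosphorylated before it is purified, probably by the host's kinases. Because it is already active, treatment with its proper kinase achieves little, and the investigator may decide that phosphorylation is dispensable.

The pattern appears even in computation. Asked to model a signalling receptor alone, AlphaFold 3 can place the receptor's floppy tail where a partner protein would bind. The tail probably imitates that partner and favours an open shape. The mechanisms are unrelated, but in neither case does omitting an input ensure its absence.

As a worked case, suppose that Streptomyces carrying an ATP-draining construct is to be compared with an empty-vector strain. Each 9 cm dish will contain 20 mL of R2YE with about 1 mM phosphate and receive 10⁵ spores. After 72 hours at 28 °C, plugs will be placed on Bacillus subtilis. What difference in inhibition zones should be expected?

Omitting the construct does not ensure that the control has ample energy. So many colonies probably deplete the agar early, providing the other route that host kinases and the receptor's tail appear to provide above. Both strains may give substantial, similar zones, inviting the false conclusion that ATP drain is irrelevant.

Plating density can itself induce antibiotic production. The evidence is thin and inconsistent across laboratories, so the prediction needs testing with 10³, 10⁴ and 10⁵ spores on a constant agar volume. Use about 10³ for the main comparison, where any gap should be clearer if the control stays quiet. Zone diameter rises only with the logarithm of concentration, and dense cultures with similar zones can differ tenfold or more in some compounds. Accept a negative result only after comparing extracts of mycelium and agar on a single LC-MS instrument.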